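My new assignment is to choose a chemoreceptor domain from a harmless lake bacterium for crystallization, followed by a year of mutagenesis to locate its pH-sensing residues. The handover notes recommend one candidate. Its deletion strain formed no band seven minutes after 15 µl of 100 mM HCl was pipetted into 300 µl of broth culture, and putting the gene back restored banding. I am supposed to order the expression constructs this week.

Before ordering, I need to know that this is the right protein. Nearly 5 mM acid may have acidified the whole culture, so the deletion could lack a band yet still flee gradients. Rescue doesn't exclude that.

I'll check the mixed pH, then film the first 30 seconds around a needle leaking 25–100 mM HCl at about 0.4 picoliters per minute into 270 µl, keeping bulk pH constant. I'll compare wild type with single and combined deletions to uncover redundant sensors. Receptors whose loss abolishes immediate escape become my candidates, though direct proton detection will still need testing.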